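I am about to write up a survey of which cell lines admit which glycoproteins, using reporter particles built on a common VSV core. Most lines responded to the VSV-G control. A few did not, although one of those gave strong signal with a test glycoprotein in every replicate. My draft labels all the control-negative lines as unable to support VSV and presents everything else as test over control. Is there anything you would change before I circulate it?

Yes, that strong signal contradicts your label. The particles share a core, so the line evidently supports it, and its trouble with VSV-G probably lies at entry. I would revise the work in this order.

1. Fill in any missing combinations of line and glycoprotein, and revisit blanks around 72 hours.
2. Count a line as usable whenever any glycoprotein reliably rises above its own background. Describe the others as unresolved.
3. Remove the ratios. A line with a tenth of the usual VSV-G entry looks ten times too susceptible.
4. Use unsaturated positive fractions to obtain T = [−ln(1 − p) + ln(1 − p_background)]/v, where v is stock volume. Plot log10(T_line/T_reference) with matched stocks, equal cell numbers and one susceptible reference. Give VSV-G its own column, and mark nondetections as upper limits.
5. Confirm the unusual positive by receptor knockdown or a blocking antibody, since documented cases are sparse.

In the paper, call the score a convention, and make no claim that the glycoproteins' parent viruses grow in these lines.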